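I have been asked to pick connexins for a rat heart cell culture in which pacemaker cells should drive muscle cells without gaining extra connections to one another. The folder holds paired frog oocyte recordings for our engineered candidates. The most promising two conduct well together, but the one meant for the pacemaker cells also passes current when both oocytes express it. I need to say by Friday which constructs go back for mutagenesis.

Ordinarily I would send back anything that couples to itself, but that could waste a usable protein. A connexin can self-couple in oocytes yet show no detectable self-coupling in mammalian cells, and my culture is mammalian. This is known from just one variant, so I must check ours. I will dual patch HEK cells lacking Cx43 and Cx45, comparing each variant against itself, the intended pairing and untransfected pairs. If only the intended pairing exceeds background, and the uncertainty excludes leakage that would affect pacing, we keep both. If self-coupling persists there, we redesign.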